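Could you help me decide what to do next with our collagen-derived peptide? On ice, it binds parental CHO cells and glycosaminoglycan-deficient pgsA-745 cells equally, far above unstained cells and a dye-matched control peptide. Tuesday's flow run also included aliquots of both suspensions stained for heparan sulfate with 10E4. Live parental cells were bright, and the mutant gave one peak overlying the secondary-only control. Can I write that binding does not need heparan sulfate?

Yes, you can. Equal binding misleads when cells that make heparan sulfate have spread through a mutant culture, as can happen even at low passage. Your antibody tubes exclude that, because they show a uniformly negative mutant and a positive parent in the very suspensions you assayed. There is no reason to subclone.

Subtract each line's unstained median, plot the peptide signals beside the antibody histograms, and report binding as independent of heparan sulfate under these conditions. Keep the claim to that molecule, since 10E4 says nothing about other glycans.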